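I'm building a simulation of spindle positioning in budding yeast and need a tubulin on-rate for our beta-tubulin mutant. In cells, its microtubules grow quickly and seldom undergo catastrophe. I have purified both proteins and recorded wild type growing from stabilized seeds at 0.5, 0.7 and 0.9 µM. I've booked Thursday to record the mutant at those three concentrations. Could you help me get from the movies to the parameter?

Change Thursday's loading plan first. Your cellular observations suggest that this mutant favors assembly, so at those concentrations it may polymerize in solution and give no usable rates. Its measurable range could lie entirely where wild type cannot grow.

Dilute the pure mutant through 0.9, 0.7, 0.5, 0.3, 0.2 and 0.1 µM. Wherever seeds elongate cleanly, collect rates at several concentrations and repeat independently. Fit each protein to v = kC − b, where v is growth rate and C is tubulin concentration. The slope k reflects the apparent on-rate, even if the two ranges never overlap. Scale your model's wild-type on-rate by the mutant slope divided by the wild-type slope.

If no dilution works, mix mutant and wild type 1:1 at totals of 0.5, 0.7 and 0.9 µM, alongside pure wild type at those totals. Check that 0.45 µM wild type alone fails to grow, so that growth in the blends shows a mutant contribution. This fallback has little evidence behind it, and its slope describes only the blend. Do not extrapolate it to a pure-mutant parameter, because the effect need not scale linearly.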